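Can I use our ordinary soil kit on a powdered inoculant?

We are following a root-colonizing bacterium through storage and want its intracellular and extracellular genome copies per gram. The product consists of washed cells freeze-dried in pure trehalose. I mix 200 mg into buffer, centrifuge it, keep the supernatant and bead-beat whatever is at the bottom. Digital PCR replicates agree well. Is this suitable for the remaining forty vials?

A DNA count from a solid sample depends on what accompanies the cells into the bead tube. Insoluble particles can cost more DNA than the cells attached to them provide, perhaps by binding it or by shielding cells. This can happen at normal kit loads, which is why sediment may yield more when its cells are washed off first.

Your carrier is trehalose, which dissolves. Once the powder is rehydrated and spun, the pellet is essentially cells, with no matrix left to exclude. Your usual procedure is appropriate.

1. Weigh 200 mg and mix gently in a recorded volume of buffer until the sugar has dissolved. Rehydrate every vial the same way so that handling does not masquerade as a storage effect.
2. Collect the cells at 10,000×g for 30 minutes at 4 °C.
3. Draw off the supernatant without disturbing the pellet, and purify its DNA without lysis. This is your extracellular fraction.
4. Resuspend the whole pellet in the kit's lysis buffer, bead-beat it and purify as directed. This is your intracellular fraction.
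5. Measure a single-copy target in both eluates, running a dilution to check for inhibition.
6. Calculate recovered copies per gram as copies per µL of eluate × elution volume ÷ 0.2 g. Scale up if you purified only part of the supernatant.

A preliminary slow spin would have nothing useful to remove and could cost you some cells.

Revisit the question if you move to an insoluble carrier such as clay or peat. Experience differs among labs, and retaining solids sometimes improves yield. You would then check each carrier by adding known numbers of whole cells and comparing recovery from the separated cells, the solids and the two together. For these forty vials, carry on.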